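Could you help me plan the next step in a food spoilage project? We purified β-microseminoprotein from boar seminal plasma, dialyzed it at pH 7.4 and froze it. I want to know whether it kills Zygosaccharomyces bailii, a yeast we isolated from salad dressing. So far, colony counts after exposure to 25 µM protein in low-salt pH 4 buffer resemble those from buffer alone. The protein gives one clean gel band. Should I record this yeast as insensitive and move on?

First find out whether your protein was free to act. Calcium inhibits β-microseminoprotein, and purified material can remain inactive at pH 4 until EDTA is added. Neutral dialysis cannot be trusted to lift that inhibition, and a gel will not show it.

1. Premix protein with equimolar EDTA, for 25 µM each in the assay. Compare this with 25 µM EDTA alone, since your yeast may be sensitive to chelation.
2. Retain your protein-only and buffer tubes. Replicate everything at equal volume and pH, with about 10,000 cells per tube.
3. Run the same set on Candida albicans for four hours at 37°C to check the preparation. Validate a suitable temperature and time for your isolate separately.
4. Calculate killing as 100 × (1 − colonies with protein plus EDTA / colonies with EDTA).
5. If killing appears, add 0.5 mM calcium chloride or magnesium chloride to separate premix tubes. Only calcium should abolish it.

I cannot predict this species' susceptibility. Call it insensitive under these conditions only if Candida dies while your isolate repeatedly survives, including at 50 µM EDTA with a matching control.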